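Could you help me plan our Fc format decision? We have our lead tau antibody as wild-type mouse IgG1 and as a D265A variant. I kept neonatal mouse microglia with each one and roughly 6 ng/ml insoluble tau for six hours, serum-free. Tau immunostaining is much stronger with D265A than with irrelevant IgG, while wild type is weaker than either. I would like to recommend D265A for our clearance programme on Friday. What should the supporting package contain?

Your images arise from six hours of simultaneous entry and breakdown, so they show the tau that cells have yet to destroy. Wild-type IgG1 engages Fcγ receptors and promotes lysosomal clearance. D265A complexes apparently still get inside but pile up. Your data therefore provisionally favour wild type, and I would build the package around testing that.

1. Compare both formats at 0.01–10 µg/ml in three preparations, detecting a distant tau epitope with a non-mouse antibody.
2. Divide background-corrected spot area per viable cell by the matched isotype value. Report one minus this ratio, with higher scores meaning more lowering.
3. Give wild-type wells anti-CD16/CD32, titrated up to about 3 µg/ml, starting 1.5 hours early. They should brighten towards D265A. The shared variable domains already make masking unlikely.
4. Titrate bafilomycin A1 from an hour before exposure, with and without antibody. Rescue implicates lysosomes, although basal degradation is inhibited too.

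On Friday, say that the mechanism has limited supporting evidence and that lower staining in culture does not establish benefit in animals.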